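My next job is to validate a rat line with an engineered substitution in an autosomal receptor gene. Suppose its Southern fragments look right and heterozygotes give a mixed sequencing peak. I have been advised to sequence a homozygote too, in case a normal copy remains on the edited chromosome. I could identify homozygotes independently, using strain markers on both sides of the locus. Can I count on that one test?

Yes, I can. In mouse knock-ins, a large tandem duplication can preserve a normal copy despite correct Southern fragments, and the heterozygote's other chromosome hides it. A known homozygote removes that cover, in a rat just as in a mouse. Clean replacement leaves only mutant sequence, and that result needs no further test for a retained copy.

I will sequence across the substitution in a homozygote from the final line, using primers that amplify both versions. Pure mutant sequence means I accept the line. Normal sequence, confirmed on fresh DNA, means I request an independent line.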